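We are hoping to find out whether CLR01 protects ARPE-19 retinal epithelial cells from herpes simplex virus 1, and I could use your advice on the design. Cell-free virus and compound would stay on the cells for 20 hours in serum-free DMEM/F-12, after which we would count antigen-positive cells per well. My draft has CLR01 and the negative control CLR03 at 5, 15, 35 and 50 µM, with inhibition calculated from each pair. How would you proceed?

Going straight to those ratios could make CLR01 look too weak at the top doses, or base your specificity claim on a control that is affecting the cells. In human foreskin fibroblasts in serum-free MEM, CLR03 lowers metabolic viability by 24 hours at more than about 17 µM, whereas CLR01 is tolerated at 50 µM. Your cells, medium and timing differ, so treat that as a reason to find a separate limit for each compound.

1. Begin with one uninfected plate of ARPE-19 cells at your assay density. Include vehicle and both compounds at 5, 15, 25, 35 and 50 µM in serum-free DMEM/F-12, with enough replicate wells for two readouts.

2. Write down an acceptance threshold in advance, such as at least 90% of vehicle for both MTT signal and nuclear count.

3. Take both measurements at 20 hours, and cap each compound at the highest dose up to which it meets the threshold. Where MTT falls but nuclei do not, run an independent viability assay before using that dose.

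4. Run the infection experiment with vehicle and equal doses of the two compounds, up to the lower cap. Should both be tolerated throughout, your fully paired draft can stand.

5. Include parallel viability wells, because infection readouts can remain normal as viability drops. Make sure that CLR03 behaves like vehicle in MTT, cell number and antigen-positive counts.

6. Compare any tolerated CLR01 doses above the CLR03 cap with vehicle, and describe them that way. A lower CLR03 dose does not count as their matched control.

Avoid trying to stretch the range by adding serum. Fetal calf serum at 20% stops CLR01's antiviral activity, so you could erase the effect you want to measure.

Run the tolerance plate first, and draw your conclusion about specificity only from pairs in which both compounds pass.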